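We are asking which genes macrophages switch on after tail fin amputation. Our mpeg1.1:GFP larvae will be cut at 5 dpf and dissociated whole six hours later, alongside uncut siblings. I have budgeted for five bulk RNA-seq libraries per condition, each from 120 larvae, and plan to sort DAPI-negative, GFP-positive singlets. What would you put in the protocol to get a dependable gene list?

Your biggest gain will come from establishing which green cells are macrophages. Whole larvae already contain neutrophils, metaphocytes, dendritic-like cells and NK-like cells that transcribe *mpeg1.1*, so neither GFP nor autofluorescence gating removes them. If amputation raises their share, their genes will look induced.

1. Breed in red *mfap4* and, if possible, a third-color neutrophil reporter. Avoid *irg1/acod1*, which can miss about half of responding macrophages.
2. Digest in cold trypsin on ice, with 1 µM actinomycin D through the washes.
3. Using nontransgenic, single-color and fluorescence-minus-one controls, select live green-and-red singlets lacking the neutrophil color.
4. Pilot this gate, since its specificity is not established. Compared with green-only and all green cells, it should give lower qPCR signals for *mpx* (neutrophils), *cldnh* (metaphocytes), *eomesa* (NK-like) and especially *flt3* (dendritic-like).
5. Count leftover contaminants by in situ hybridization, look for discarded macrophages among green-only cells, and then lock the gates.
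6. Recheck the markers in all ten libraries.

Should the pilot fail, switch to single-cell sequencing and total the macrophage counts for each replicate.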